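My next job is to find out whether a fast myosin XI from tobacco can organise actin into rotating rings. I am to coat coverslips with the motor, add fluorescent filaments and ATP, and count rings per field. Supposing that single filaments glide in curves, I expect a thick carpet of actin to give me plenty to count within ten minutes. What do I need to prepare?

That thick carpet could hide the ability I am looking for. With Chara corallina myosin XI, about 15 filaments/µm² gives rings in ten minutes, whereas heavy loading favours streams and makes rings scarcer and two to three times later. My motor is different, so it needs its own calibration.

I will load 1, 2.4 and 7 µM actin, using one myosin preparation and identical perfusion. I will measure each surface density and count rings in several fields at 10, 25 and 45 minutes, then move towards whichever loading gives more rings.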